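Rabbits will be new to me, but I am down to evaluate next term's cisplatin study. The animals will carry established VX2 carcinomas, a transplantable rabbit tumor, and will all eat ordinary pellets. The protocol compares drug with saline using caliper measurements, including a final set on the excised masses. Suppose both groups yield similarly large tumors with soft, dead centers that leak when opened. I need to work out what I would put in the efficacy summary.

Those leaking centers would stop me from writing "inactive" straight away. Calipers include everything inside a mass, alive or otherwise. In established FaDu carcinomas in nude mice fed fish oil, which are also wet, the ACOX1 inhibitor 10,12-tricosadiynoic acid reduces non-necrotic cancer cells in sections without detectably changing size. I can't assume that cisplatin in rabbits behaves that way. If it does, though, I would be dismissing a drug that had an effect, and checking is cheap.

First, I'll arrange to receive the tumors unopened at the scheduled harvest, with both groups treated for the same time. I'll weigh each one, cut it open, let it drain and reweigh it. That has to happen before fixation, so it goes on the necropsy sheet today.

Next, I'll fix the tissue and get one complete section per tumor stained with hematoxylin and eosin. It must include the dead center, since selecting only the healthy rim would defeat the purpose. With the labels covered, I'll score cancer cell density and calculate viable fraction as viable cancer area divided by total tissue area. Necrosis belongs in that denominator, but gaps from tears do not.

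I'll also record tearing in each group. If the apparently responding tumors are the torn ones, I'll ask for new cuts before claiming anything. A difference that holds in intact sections gets confirmed at several depths with pan-keratin staining to identify carcinoma cells, using an antibody that works in rabbit tissue.

Should the team then want a figure for the whole tumor, I would first try viable fraction multiplied by drained weight, presenting it as an unvalidated estimate.

That gives me my rule for the summary. If fluid loss, cell density and viable fraction are similar between groups, I'll keep size as the endpoint. Otherwise, I'll give viable cancer content together with size.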